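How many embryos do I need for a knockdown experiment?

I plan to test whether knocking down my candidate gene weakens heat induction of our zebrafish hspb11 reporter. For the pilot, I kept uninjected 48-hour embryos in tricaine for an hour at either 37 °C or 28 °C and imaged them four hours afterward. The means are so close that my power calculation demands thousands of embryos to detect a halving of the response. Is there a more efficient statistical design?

Redo the pilot with no tricaine during the heating hour, and anesthetize only when you image. Warming seems to activate this reporter through extra muscle activity, which tricaine suppresses. You are probably calculating the sample needed to halve a response that was already abolished, and no statistical design can recover it.

Run warm and control groups in ordinary medium, plus the same two in your usual tricaine, with 20–30 embryos each. Keep the hour at 37 °C, look for increased movement, and measure trunks 4–5 hours later. Within each medium, divide the warm mean by the control mean. You should get more than one in ordinary medium and roughly one under anesthesia.

Base your power calculation on the effect and variance from the unanesthetized pair. If its ratio is R, halving the response means a ratio of 1 + (R − 1)/2.

Score movement in the knockdown too, since anything that weakens twitching could lower the signal indirectly. The mechanism is not settled, so check it with another form of paralysis if your conclusion rests on it.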